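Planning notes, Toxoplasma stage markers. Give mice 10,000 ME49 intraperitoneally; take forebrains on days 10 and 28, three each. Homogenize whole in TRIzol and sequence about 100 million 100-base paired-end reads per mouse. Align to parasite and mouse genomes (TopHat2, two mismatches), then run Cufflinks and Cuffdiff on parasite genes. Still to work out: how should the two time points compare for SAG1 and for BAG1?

Your read counts will reflect both how much parasite RNA is in the forebrain and what share of it each transcript makes up. SAG1 is abundant in tachyzoites, which are reaching and multiplying in the brain around day 10. BAG1 is abundant in bradyzoites, which should dominate ME49 infection by day 28. Thorough homogenization in TRIzol releases RNA from cysts as well as tachyzoites, so both stages will be represented.

Could a change in parasite burden imitate the switch? If no conversion occurred, both markers would rise or fall together in raw counts and remain roughly constant after normalisation within the parasite transcriptome. Running Cuffdiff on parasite genes provides that normalisation. Burden alone cannot drive the two in opposite directions, so the BAG1-to-SAG1 ratio is particularly informative.

Mouse RNA could also hide the signal by taking nearly all the reads. Assuming a standard poly(A) or rRNA-depleted library, a rough parasite share of 0.01–0.1% would still give 10,000–100,000 reads per mouse. That is thin for rare transcripts, but a marker making up a few tenths of a percent of parasite messages would yield tens to hundreds of reads in its own stage. Mouse reads are also very unlikely to match either gene over 100 bases with only two mismatches. The main consequence is that fold changes will be imprecise when one time point has counts near zero.

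Expect SAG1 to be high at day 10 and much lower, possibly barely detectable, at day 28. BAG1 should show the reverse, rising strongly by day 28. Changes of tenfold or more are a reasonable rough expectation. Some BAG1 at day 10 would fit early conversion, and a little SAG1 at day 28 would fit residual tachyzoites, without altering that reading.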